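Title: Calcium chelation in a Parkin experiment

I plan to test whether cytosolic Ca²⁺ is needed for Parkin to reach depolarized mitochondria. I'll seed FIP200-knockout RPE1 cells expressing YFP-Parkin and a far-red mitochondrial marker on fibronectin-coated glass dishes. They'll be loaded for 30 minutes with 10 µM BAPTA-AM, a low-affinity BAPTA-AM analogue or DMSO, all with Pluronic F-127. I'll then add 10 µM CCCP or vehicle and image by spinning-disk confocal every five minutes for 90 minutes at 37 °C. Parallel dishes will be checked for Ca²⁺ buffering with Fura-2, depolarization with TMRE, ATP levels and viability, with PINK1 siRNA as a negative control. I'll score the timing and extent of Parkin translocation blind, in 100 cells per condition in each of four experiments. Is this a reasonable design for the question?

Suppose BAPTA-AM delays Parkin recruitment for a reason unrelated to calcium. That is plausible, because AM ester hydrolysis releases formaldehyde and acid, and the trapped chelator can disturb metabolism. Once CCCP makes the cells dependent on glycolysis, falling ATP could limit PINK1 synthesis and ubiquitin phosphorylation. Your low-affinity analogue shares the loading chemistry and much of the structure, however, and you measure ATP and viability directly. Those comparisons should expose most such effects, while TMRE would reveal weaker depolarization.

The opposite error would be to see normal recruitment because calcium was never adequately buffered. Fura-2 addresses this, and using parallel dishes keeps its own buffering out of the translocation experiment. Brief signals very close to a channel can escape even a fast chelator, so a negative result would speak most firmly about bulk cytosolic calcium. That is a reasonable match to your question.

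The FIP200 knockout might look like a problem because these cells cannot initiate autophagy normally. However, PINK1 accumulation, ubiquitin phosphorylation and Parkin recruitment all occur upstream of FIP200. The knockout should therefore preserve the step you are scoring, while limiting the removal of Parkin-coated mitochondria. PINK1 siRNA will confirm that the recruitment follows the expected pathway.

I also considered whether the imaging could mislead you. CCCP can acidify the cytosol and dim YFP, but it is present in every chelator comparison, and you are scoring redistribution rather than total brightness. Chelation can alter cell and mitochondrial shape, but the fibronectin helps preserve attachment and the far-red marker lets you distinguish mitochondrial recruitment from unrelated puncta. Overexpressed Parkin could hide a modest requirement at a single endpoint, but five-minute sampling over 90 minutes should reveal a meaningful delay.

I would go ahead as planned. I am fairly confident that the risk of a misleading answer is low, because the most plausible artifacts would each show up in a comparison you have already included.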